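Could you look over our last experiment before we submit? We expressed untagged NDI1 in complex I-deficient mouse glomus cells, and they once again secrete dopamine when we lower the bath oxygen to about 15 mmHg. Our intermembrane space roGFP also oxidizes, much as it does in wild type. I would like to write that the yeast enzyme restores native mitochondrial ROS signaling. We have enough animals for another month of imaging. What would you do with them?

I would spend that month on matrix-targeted roGFP, because NDI1 faces the matrix. Hypoxia normally lowers ROS there, but with NDI1 you should expect a rise. Reduced ubiquinone probably backs up and makes the enzyme leak electrons. Escaping peroxide could produce the very trace you have, so that trace cannot support the word "native."

1. Image wild type, knockout and rescued cells, adding wild type with NDI1 if possible. Treat that last group as experimental, since the reversal can occur with complex I intact.
2. Follow every cell before, during and after hypoxia. Calculate R = F400/F484 from background-subtracted signals, then subtract baseline R from R just before reoxygenation.
3. Confirm recovery and test the sensor with 0.1 mM hydrogen peroxide.
4. Verify that the hypoxic NADH rise survives 1 µM rotenone in NDI1 cells.

The reversal rests on limited evidence, so let your own signs decide. If the change is positive and reversible only with NDI1, write that secretion returns with altered ROS compartmentalization. Leave open whether ROS causes the recovery, as NADH signaling also comes back.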